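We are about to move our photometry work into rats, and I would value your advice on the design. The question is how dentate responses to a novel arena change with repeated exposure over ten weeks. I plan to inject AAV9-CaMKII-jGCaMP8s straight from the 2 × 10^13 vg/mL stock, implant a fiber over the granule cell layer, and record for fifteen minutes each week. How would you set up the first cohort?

Start with a different indicator. In mice, full-dose AAV9-CaMKII delivery of jGCaMP8s or GCaMP6s to the dentate causes generalized seizures and some deaths. GCaMP6s raises granule cell excitability, which likely drives them. Your rats may respond similarly.

In mice without optical implants, GCaMP6s seizures peak at weeks 6–8, and they are nearly eliminated by using GCaMP6f or by injecting 200 nL of GCaMP6s diluted fiftyfold to about 2 × 10^11 vg/mL. With a fiber, full-dose seizures can begin at weeks 2–4.

Give a few rats GCaMP6f at the lowest dose that yields usable arena responses, and add EEG and EMG electrodes. Record these with video for 24–48 hours weekly from week 2 through at least week 10, because fifteen-minute sessions can miss seizures. Calculate 19–23 Hz power in 5-second windows every 2 seconds, flag values more than 2–3 standard deviations above the mean, and inspect the raw traces. Analyze affected rats separately.

Commit the full cohort to GCaMP6f once that pilot gives clear signals without seizures.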